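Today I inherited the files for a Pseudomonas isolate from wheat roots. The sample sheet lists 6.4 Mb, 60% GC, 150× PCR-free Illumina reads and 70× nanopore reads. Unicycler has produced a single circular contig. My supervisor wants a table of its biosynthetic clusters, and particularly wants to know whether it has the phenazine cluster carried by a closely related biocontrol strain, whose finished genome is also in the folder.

The standard route is to annotate the hybrid and search it, and the weakness is that no search can find sequence the assembler left out. Unicycler builds its graph from short reads. When extreme GC leaves regions poorly represented in those reads, entire clusters can vanish, and a separate long-read assembly is needed before claiming absence.

This isolate is 60% GC, though. I don't expect that kind of loss at this composition, so I'll work with the assembly I have.

First, I'll run our routine completeness and contamination checks and confirm that the files belong to the right isolate.

Second, I'll annotate the chromosome and run antiSMASH. The relative gets the same version and settings, so that software differences don't look like biological ones.

Third, I'll inspect the cluster boundaries. A cluster crossing the point where the circle was opened could be counted twice, while close neighbours could be merged into one call.

Fourth, I'll match clusters between the strains by nucleotide alignment and search directly for the phenazine region, including its flanks. That should catch a degraded copy that the prediction software overlooked.

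Fifth, if there is no match, I'll map our nanopore reads to the relative and look at the locus. Labs don't all get equally complete hybrids, and this is a cheap way to check mine. Coverage across the whole cluster would mean it is present. No cluster-specific coverage, with reads joining the flanks, would confirm that it is missing from the strain.

Finally, I'll write the table, listing each cluster's coordinates, predicted product class and counterpart in the relative. If the search and the reads both come up empty, I'll tell my supervisor that the isolate lacks the phenazine cluster, and state how it was assembled and checked. I see no need to schedule a second assembly.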